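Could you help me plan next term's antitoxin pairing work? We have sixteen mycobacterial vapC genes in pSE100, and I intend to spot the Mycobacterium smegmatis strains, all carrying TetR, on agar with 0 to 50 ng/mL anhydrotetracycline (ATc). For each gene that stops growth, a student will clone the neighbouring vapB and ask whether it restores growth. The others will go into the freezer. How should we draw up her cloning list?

Hold off on freezing anything, because a list drawn from ATc plates can omit a real inhibitor. Rv3320c looks inactive on induction in your system, yet it lowers transformation at least a thousandfold when the recipient has no TetR.

Electroporate all sixteen plasmids into M. smegmatis lacking TetR, with the same amount of empty pSE100 in parallel. Work out colonies per microgram and divide each yield by the vector's. Look for ratios around 0.001 or lower. A ratio near 0.1 isn't enough, since non-inhibitory constructs can drop that far.

Put the same DNA preparations into your TetR strain and plate without ATc. Good yields there rule out bad DNA, and give you the colonies for your spotting experiment.

Record which assay detects each gene, since that tells your student how to measure rescue. Where only transformation reveals inhibition, she should ask whether vapB restores colony yield without TetR.

Give her every gene that is positive in either test, and shelve only the double negatives, recorded as negative at the expression achieved.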